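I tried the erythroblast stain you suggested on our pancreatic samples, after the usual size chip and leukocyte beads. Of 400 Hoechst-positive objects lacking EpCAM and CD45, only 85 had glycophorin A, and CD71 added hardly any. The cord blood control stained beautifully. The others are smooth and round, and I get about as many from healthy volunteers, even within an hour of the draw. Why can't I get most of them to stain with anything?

My best bet is that they're bare nuclei, with no surface membrane left for your antibodies to bind. They sort with nucleated cells, escape the leukocyte beads and can be the largest class of background. Your cord blood control shows the stain works, so erythroblasts explain only about a fifth, and my suggestion missed the rest. Similar numbers in fresh healthy blood argue against tumor cells or storage damage.

Less likely are intact cells with little CD45, particularly granulocytes, or leukocytes whose CD45 is masked by the depletion antibody.

One healthy donor tube should separate these:

1. Stain unfixed product with fluorescent concanavalin A, which binds nuclear envelope glycans, alongside Hoechst, EpCAM, CD45/CD16, glycophorin A and CD41 for the occasional megakaryocyte. Score objects with only DNA and lectin signal as bare nuclei, ignoring CD41 dots from attached platelets. The lectin also binds cell surfaces, so first titrate it on intact cells and isolated nuclei.
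2. Examine fresh, unfixed product at 40x in phase contrast with Hoechst, calcein AM and propidium iodide (about 1 µM and 1 µg/mL for the latter two, for 20 minutes). Bare nuclei have no cytoplasmic rim, lack calcein and take up propidium iodide. Dead whole cells keep a rim, and live cells turn green.
3. Stain a fixed aliquot for lamin B1 and with phalloidin. A lamin ring without surrounding actin supports bare nuclei. Let them settle onto coated glass, since cytospinning can itself strip cells.
4. Stains won't show where they arose, so sample before the chip, after the chip, after the beads and after slide preparation, counting per mL of starting blood. The step where they appear is your suspect. They may be too rare to count in the input, so also compare normal and half flow.

If processing creates them, soften that step with lower pressure, shorter lysis if you use it, gentler bead mixing, or spins near 300 g in buffer with 1% BSA. If they have cytoplasm, try CD66b and a different CD45 clone. If it's still unclear, show a hematologist a Wright-Giemsa slide.

Meanwhile, report them as unclassified nuclear objects, and require cytoplasm plus a positive tumor marker before calling anything a CTC.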